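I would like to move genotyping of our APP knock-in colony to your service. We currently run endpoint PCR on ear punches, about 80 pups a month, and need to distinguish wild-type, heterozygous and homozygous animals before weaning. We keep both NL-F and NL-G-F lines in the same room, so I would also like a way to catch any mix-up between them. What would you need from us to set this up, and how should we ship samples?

We would use two allele-specific assays: one for wild-type versus knock-in zygosity, and one for the Arctic mutation, which only NL-G-F carries. Together they also reveal accidental NL-F/NL-G-F crosses.

To set up, please send:

1. Full strain names, source, background and your current PCR protocol, with an example gel.
2. Control tissue from a wild type and from known heterozygotes and homozygotes of each line.
3. A spreadsheet of animal IDs, birth dates, parents, expected line and results deadline.

Take 2 mm punches at about day 14, cleaning the punch between pups. Place each in a labelled tube or securely capped well, store at −20°C, and ship overnight on cold packs early in the week.

Include your current breeders in the first batch to catch existing mix-ups, and run your PCR alongside ours for that round.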